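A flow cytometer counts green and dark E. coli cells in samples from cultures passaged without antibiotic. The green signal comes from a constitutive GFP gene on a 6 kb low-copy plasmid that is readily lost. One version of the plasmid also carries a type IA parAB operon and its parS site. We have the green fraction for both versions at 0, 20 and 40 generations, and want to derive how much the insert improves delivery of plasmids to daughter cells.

The green fraction reflects replication and reporter expression as well as partition, and ParB spreading from parS can silence genes needed for both.

Let L be the loss probability per generation and v the fraction of carriers that fluoresce. Ignoring growth differences, and starting with carriers only, the green fraction after n generations is F = v(1 − L)^n. Partition lowers L. Silencing replication raises L, while silencing GFP lowers v. An unchanged F therefore cannot establish that partition failed.

To isolate partition, we must confine ParB. Terminators do not stop it, and it can cross kilobases of spacer, so use a bound protein. Place one symmetric, high-affinity lac operator on each side of the complete cassette, leaving the replicon, marker and GFP outside.

An operator obstructs only while occupied. It follows that the essential addition is lacIq on the backbone, with no inducer in the medium. Host LacI alone can leave a working cassette looking inactive.

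Compare empty and cassette vectors, each with and without lacIq. Evidence for blockage is limited and indirect, so check copy number by qPCR and fluorescence against replica plating.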